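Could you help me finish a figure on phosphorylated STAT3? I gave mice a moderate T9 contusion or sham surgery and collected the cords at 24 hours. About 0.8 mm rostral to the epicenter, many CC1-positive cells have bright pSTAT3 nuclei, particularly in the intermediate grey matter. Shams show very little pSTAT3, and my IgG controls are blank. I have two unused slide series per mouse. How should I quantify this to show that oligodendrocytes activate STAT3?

First, restain one series for CC1, pSTAT3 and SOX10, and accept a grey matter cell as an oligodendrocyte only when CC1 surrounds a SOX10-positive nucleus. At your time point and position, neurons can acquire CC1 labelling, so your bright nuclei may be neuronal. Shams cannot reveal a change that requires injury, and blank IgG slides say nothing about which cells CC1 binds.

Use the other series for CC1, pSTAT3 and NeuN. At matched distances, compare the share of CC1-positive cells carrying NeuN in injured and sham mice. The evidence for this labelling is limited and qualitative, so you need your own estimate. Also look for big somata with large, pale nuclei, because damaged neurons can lose NeuN signal.

Then calculate pSTAT3 positivity per mouse, separately for neurons and confirmed oligodendrocytes, and see whether the oligodendrocyte increase remains. Score white matter on its own. CC1 stays usable there, but that result cannot identify your grey matter cells.

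Until then, your legend should read "pSTAT3 in grey matter cells of unresolved identity, which may be neurons."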